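On a quick reading, I'd have said that CALHM6 was a dead channel. Macrophages express it strongly, yet removing calcium, which opens its relative, lets no detectable ATP through. But release that depends on it does appear after immune stimulation, probably because the channel only then moves to the surface. So a negative result can reflect where a protein sits, and say little about what it can do.

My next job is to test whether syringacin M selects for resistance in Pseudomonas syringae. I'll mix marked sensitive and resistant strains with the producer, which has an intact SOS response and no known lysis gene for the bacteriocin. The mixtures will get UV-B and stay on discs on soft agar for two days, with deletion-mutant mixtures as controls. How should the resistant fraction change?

I'd be counting on expression to put a protein where it works, just as I did with the channel. This one has to get right out of the cell, and probably stays in. With little exposure, the resistant fraction should behave alike with producer and mutant, and I'd wrongly decide that resistance is worth nothing.

The macrophages can't tell me the trigger. For syringacin M, neither UV nor mitomycin C brings suppression, but drying frees the protein and the effect shows after regrowth. I'll establish the mixtures for 16 hours at 28°C, dry the discs for 4 hours at 33% humidity, and move them unrinsed to fresh plates with a 1 mM CaCl₂ overlay, keeping undried controls. At hour 48, I'll look for the enrichment that should appear in dried producer mixtures over dried mutant ones.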